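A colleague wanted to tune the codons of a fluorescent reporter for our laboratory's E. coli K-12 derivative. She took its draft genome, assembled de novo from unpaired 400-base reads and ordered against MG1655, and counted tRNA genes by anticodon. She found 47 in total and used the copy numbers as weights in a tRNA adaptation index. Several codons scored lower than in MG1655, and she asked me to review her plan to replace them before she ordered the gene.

Drafts like this form when the assembler stops at repeats longer than a read and ordering discards the short fragments. Tandem tRNA arrays that break contigs tend to vanish whole, leaving no representative copy, and most tRNAs in rRNA operons go too. Only about half of K-12's 86 genes remain, however deep the coverage. Her 47 is therefore normal, but her weights are distorted, because the losses fall unevenly across anticodons. She should confirm by alignment that the missing loci sit at contig breaks, then recalculate the weights from the finished MG1655 genome before changing any codons.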